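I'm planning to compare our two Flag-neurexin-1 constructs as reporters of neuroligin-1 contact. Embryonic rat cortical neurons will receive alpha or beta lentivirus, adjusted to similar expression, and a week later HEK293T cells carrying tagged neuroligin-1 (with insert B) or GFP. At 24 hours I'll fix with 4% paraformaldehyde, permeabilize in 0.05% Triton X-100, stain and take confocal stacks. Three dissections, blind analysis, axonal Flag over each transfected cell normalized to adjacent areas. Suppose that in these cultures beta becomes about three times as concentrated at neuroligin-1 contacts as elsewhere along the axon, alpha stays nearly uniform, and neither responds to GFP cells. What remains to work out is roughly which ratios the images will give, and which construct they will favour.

Let's follow the Flag. Each construct is made in the neuron, travels down the axon and reaches the surface, where neuroligin-1 can trap it. Paraformaldehyde fixes it there, and mild Triton should remove little. Permeabilization also lets us see neurexin in transport vesicles, which could dilute a surface signal. However, the threefold enrichment we are supposing is already relative to the rest of the axon. Even if it applied only to the surface, with half the baseline signal internal, we would still see roughly twofold.

Next we turn fluorescence into a ratio. If axons crowd onto neuroligin cells, more Flag could simply mean more axon. Measuring mean intensity within axons, after background subtraction, deals with most of that, and crowding would have to favour alpha cultures about threefold to erase the difference.

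Could HEK293T cells create the preference because they lack postsynaptic partners? Those partners might tune binding at real synapses, but the extracellular domains bind directly, and insert B itself favours beta over alpha neurexin. Both constructs also meet the same presenting cells, so missing partners would not distort our measurement of these contacts.

We should therefore get roughly 3 for beta at neuroligin-1 cells, perhaps somewhat less where our regions include axon that is not in contact, about 1 for alpha, and about 1 for both at GFP cells. The images will favour beta as the reporter of contact with insert B neuroligin-1.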